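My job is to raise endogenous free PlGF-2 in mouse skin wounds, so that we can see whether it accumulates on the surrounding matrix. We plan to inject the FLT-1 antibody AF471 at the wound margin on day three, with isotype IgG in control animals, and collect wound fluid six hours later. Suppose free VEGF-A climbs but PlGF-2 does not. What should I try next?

I would be relying on one agent to empty a shared store, and taking the appearance of one occupant as proof that it works for both. Yet each rise is roughly the amount stored times the share let go, and those shares needn't match. A full store can yield nothing.

Here FLT-1 is the store and AF471 is meant to empty it. I might decide that wounds have no PlGF-2 reserve and drop the project needlessly. On immobilized receptor, this antibody removes mouse VEGF-A without detectably removing PlGF-2. The reason is unknown, as is how far it holds in tissue.

So neutralization doesn't guarantee release, even of ligands whose sites overlap, and my next experiment belongs on a plate. I'll preload coated, blocked FLT-1 with each ligand separately, at 2 ng/ml for two hours. Keeping the ligand present, I'll add AF471 or isotype for six hours, at doses spanning the expected wound exposure, then wash and detect what remains. If PlGF-2 comes off, I'll look into a small pool or fast clearance. If it stays, I'll switch to a displacer that passes this test, or deplete the receptor.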